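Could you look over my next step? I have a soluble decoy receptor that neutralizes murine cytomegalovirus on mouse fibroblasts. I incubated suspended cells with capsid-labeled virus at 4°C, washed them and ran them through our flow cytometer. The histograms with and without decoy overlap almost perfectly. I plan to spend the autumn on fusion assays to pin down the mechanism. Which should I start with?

Start by measuring binding at 37°C. Your histograms may reflect only heparan sulfate tethering, and a decoy that spares this can still halve warm retention.

Add pretreated virus to warm cells for 20 minutes, switch to medium with the same treatment, and fix 100 minutes later, without protease stripping. Divide treated by control fluorescence after subtracting background. A low ratio suggests impaired stable attachment. Score penetration separately by imaging capsids that lack an envelope label. Require both measurements before saying "post-attachment." This discrepancy is thinly documented, so check early time points for degradation.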